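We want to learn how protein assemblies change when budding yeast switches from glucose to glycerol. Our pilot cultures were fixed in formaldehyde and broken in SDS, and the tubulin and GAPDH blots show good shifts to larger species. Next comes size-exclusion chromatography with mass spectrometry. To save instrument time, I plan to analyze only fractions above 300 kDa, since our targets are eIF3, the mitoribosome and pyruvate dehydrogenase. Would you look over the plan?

Keep the late fractions, and establish that fixation holds matrix complexes together before choosing a size window. SDS releases any subunit that is not covalently attached. Your blots show linking in the cytosol, but the mitoribosome and pyruvate dehydrogenase are in the mitochondrial matrix.

In human cells, small mitoribosomal subunit proteins can run as monomers even after 30 minutes in 6% formaldehyde. The evidence is narrow and may not carry over to yeast, so treat your matrix targets as at risk and test them.

1. Repeat the formaldehyde titration, blotting for a subunit of each matrix target as well. Aim for tubulin mostly above dimer size and GAPDH mostly at or below tetramer size, and judge the matrix by its own markers.
2. Extract in 4% SDS at 37 °C or below, and run the column in 0.2% SDS. Heat to 95 °C to reverse the links only after collecting fractions.
3. Calibrate in that running buffer, since unfolding changes apparent size. A 1,000 Å column covers roughly 8 kDa to 2 MDa. Analyze the whole range.
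4. Divide each peak's apparent mass by the protein's monomer mass. Values near one throughout a complex suggest dissociation. Leave void peaks and ratios of about two or less out of interaction prediction.
5. Calculate the median pairwise Pearson correlation among each complex's subunits, and read it alongside peak position. Free proteins of similar size also correlate well.
6. Run unfixed native extracts from both carbon sources. A complex that is intact there but monomeric in the fixed sample was probably insufficiently crosslinked.

For any such complex, base the glucose and glycerol comparison on the native runs. You could try other formaldehyde concentrations or an NHS-diazirine reagent, but neither is an established remedy.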